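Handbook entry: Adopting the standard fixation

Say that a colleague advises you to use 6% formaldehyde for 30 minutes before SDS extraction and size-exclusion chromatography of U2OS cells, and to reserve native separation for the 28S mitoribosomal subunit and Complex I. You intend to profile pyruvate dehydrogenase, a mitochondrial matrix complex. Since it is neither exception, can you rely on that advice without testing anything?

No, your complex needs its own test. This treatment preserves many U2OS complexes, yet leaves 28S proteins and most Complex I proteins running as monomers. Matrix location has not been shown to be the cause, so it predicts neither failure nor survival for pyruvate dehydrogenase.

1. Begin with the recommended fixation. It best balances tubulin mostly above dimer size against GAPDH mostly at or below tetramer size, although both markers pass even when other complexes fail.
2. Blot a pyruvate dehydrogenase subunit in SDS lysates of fixed and untreated cells, omitting crosslink reversal. This step matters most, because a shift to high mass reports on your actual target.
3. Compare samples from before and after centrifugation and filtration, reversed at 95 °C for 30 minutes. A weaker band afterward reveals loss during cleanup.
4. Proceed in SDS if the target shifts and is recovered. Another formaldehyde concentration or an NHS-ester/diazirine crosslinker is an unproven remedy, so reserve those for cases where native work is unsuitable.
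5. If the target stays monomeric, start with native extraction and separation, which require no crosslinks.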